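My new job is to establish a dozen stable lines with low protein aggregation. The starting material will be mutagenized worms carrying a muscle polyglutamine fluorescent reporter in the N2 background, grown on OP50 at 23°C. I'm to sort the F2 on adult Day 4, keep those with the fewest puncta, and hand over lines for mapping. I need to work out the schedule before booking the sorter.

The usual plan would be to age the worms without FUdR, sort them and add young males, but that may leave me fewer offspring than I could have. These hermaphrodites will be almost out of sperm, and any that fails to breed is a lost candidate. Although FUdR prevents hatching, a short early exposure increases the progeny from Day 4 mating in N2. I can't take that for granted with an aggregating reporter, so I'll check before the real sort.

First, I'll prepare eggs from the reporter strain and split the batch. Half will receive 25 µM FUdR starting 48 hours after the preparation. At 72 hours I'll wash them onto drug-free OP50 plates. The other half will get every wash and transfer, and neither will be allowed to starve.

Next, I'll time wild-type males to reach Day 1 of adulthood six days after that egg preparation, when the hermaphrodites reach Day 4. I'll sort both groups, mate the hermaphrodites one per plate, and count viable offspring. I'll compare puncta too, in case the drug shifts my readout. I don't know whether the treatment has consequences for the progeny, so I'll watch their growth and movement.

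For the real run, I'll pool the selected F2 with young males on the day of sorting. The booking mustn't slip, because the advantage might not extend to Day 5. I'll repeat the cycle with their F2 descendants for a few rounds, keeping track of the reporter, since wild-type males will make it segregate and a dim worm could pass for a hit. Then I'll single animals, make the reporter homozygous, and keep lines that still have few puncta on retesting.

I'll book the pilot first. The pulse goes into the schedule only if untreated mothers give too few offspring and treated ones give clearly more.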